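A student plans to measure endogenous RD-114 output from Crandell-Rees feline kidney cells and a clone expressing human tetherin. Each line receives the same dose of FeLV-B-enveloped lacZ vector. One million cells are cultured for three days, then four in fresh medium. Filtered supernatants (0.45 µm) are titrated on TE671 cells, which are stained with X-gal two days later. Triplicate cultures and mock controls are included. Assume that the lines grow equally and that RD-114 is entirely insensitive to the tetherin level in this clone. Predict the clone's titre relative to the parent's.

Suppose I saw fewer blue cells from the clone despite clean mocks and tight triplicates. What could have happened? The assay counts lacZ genomes rescued by RD-114, so it depends on how many producer cells acquired the vector, and equal doses don't guarantee equal transduction. Tetherin acts on release, however, and shouldn't impede FeLV-B entry. Endogenous RD-114 uses a different receptor, so it shouldn't interfere either. Clonal differences in uptake or RD-114 expression could shift the titre, but nothing given suggests a large shift or its direction.

Could something else carry lacZ? Leftover inoculum should be negligible after several days at 37 °C and a medium change. Replication-competent FeLV-B in the stock would matter more, because it could spread, package lacZ, infect TE671 cells and be restricted by tetherin, all unseen by mocks. But an ordinary pseudotyped vector is replication-defective and carries no envelope gene, so that would require a helper-containing stock, which isn't described.

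I therefore predict about the same titre from clone and parent, a ratio near one, since the particles carrying lacZ are made by tetherin-insensitive RD-114. If a substantial gap appeared, I would stain the producer cells for lacZ and confirm that the stock was helper-free before interpreting it.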